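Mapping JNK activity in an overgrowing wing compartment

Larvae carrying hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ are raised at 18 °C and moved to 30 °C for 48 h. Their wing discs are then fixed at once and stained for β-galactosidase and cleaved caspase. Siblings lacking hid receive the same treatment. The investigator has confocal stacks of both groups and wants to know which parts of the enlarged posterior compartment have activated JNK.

Score the reporter in the existing stacks, and keep the induction as it is.

Timing does distort such maps when cells are allowed to die. The reporter appears hours after caspase activation and is depleted late in apoptosis, so immediate dissection after a short pulse shows little, while a long pulse can leave only survivors labeled. An ordinary ablation therefore starts with about 6 h of induction and 6 h of recovery.

These larvae, however, express p35 in the same cells as hid. It blocks the effector caspases, and the resulting undead cells retain reporter expression. Two days is also ample time for β-galactosidase to accumulate, so there is no reason to shorten the induction or add recovery.

Outline the posterior compartment using GFP, and score nuclear β-galactosidase inside and outside it. Compare each region with the same region in the siblings, using identical imaging settings. Record cleaved caspase separately, remembering that undead cells can stain for it without dying. Report regions with signal above the control level as having activated JNK.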